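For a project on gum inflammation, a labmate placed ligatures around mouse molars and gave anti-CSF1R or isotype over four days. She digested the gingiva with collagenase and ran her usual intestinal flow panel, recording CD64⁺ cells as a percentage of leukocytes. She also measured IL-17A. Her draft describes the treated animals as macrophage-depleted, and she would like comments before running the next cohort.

The standard move is to treat the antibody as a macrophage remover and CD64 as the proof, but both assumptions come from other organs. Nearby tissue shows how they can fail. In the acutely Candida-infected tongue, a similarly short course strips out Langerin⁺ dendritic cells, which are CD64-high, while Langerin⁻ CD11c⁺MHCII⁺ macrophage-like cells hold at around control numbers. A smaller CD64⁺ gate can thus reflect missing dendritic cells.

That pattern is itself thinly documented and may not apply to gingiva, so she needs to find out what disappears there.

In the next cohort, she should check that her digest releases epithelial cells, adding trypsin if needed. She should resolve live CD45⁺CD11c⁺MHCII⁺ cells into four subsets with Langerin and CD11b, and distinguish incoming monocytes with Ly6C and CCR2. Bead counts should replace percentages, with ligated isotype mice as the reference. Unligated mice given antibody or isotype will reveal effects on residents. Epithelial staining can confirm Langerin⁺ losses, and Zbtb46 can help establish lineage.

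Until then, the draft should call the animals "anti-CSF1R-treated" and leave the responsible cell type open.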